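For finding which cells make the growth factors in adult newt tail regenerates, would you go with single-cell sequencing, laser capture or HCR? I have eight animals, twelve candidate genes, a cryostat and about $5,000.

I'd use HCR, since you already have candidates and it shows which cells express them in place.

1. Use six animals across two stages and two for piloting, keeping the amputated tips as uninjured controls.
2. Fix overnight in 4% PFA at 4 °C, decalcify in EDTA, cryoprotect in 30% sucrose and cut at 12 to 14 µm.
3. Run three channels on neighboring sections, aiming for 20 probe pairs per gene, then pair the positives with cell type markers. Include adult globin, since newt red cells are nucleated, can pass for resident cells and may express TGFβ1 and BMP2. Evidence is mixed and may not hold in tail, so check for globin overlap inside vessels.

Oligo pools with purchased amplifiers should fit your budget, but get a quote and test three genes first. Include a no-probe slide, because newt skin and blood autofluoresce, and put weak targets in far red.

Single-cell sequencing is better for discovery, but replicates would exhaust your money. Laser capture with qPCR is the fallback for faint transcripts, at regional resolution.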